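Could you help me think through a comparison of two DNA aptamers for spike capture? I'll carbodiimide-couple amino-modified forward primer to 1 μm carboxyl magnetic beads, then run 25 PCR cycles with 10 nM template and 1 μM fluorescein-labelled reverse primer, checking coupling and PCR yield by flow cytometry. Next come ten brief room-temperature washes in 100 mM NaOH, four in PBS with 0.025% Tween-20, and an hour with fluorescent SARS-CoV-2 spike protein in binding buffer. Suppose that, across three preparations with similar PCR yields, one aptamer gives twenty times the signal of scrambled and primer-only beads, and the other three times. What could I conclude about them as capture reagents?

The comparison depends on each bead displaying folded, single-stranded aptamer. The forward strand is anchored by an amide bond, and both that bond and DNA tolerate brief room-temperature washes in 100 mM NaOH. The PBS washes restore the pH, and the strands can fold in binding buffer.

Could leftover fluorescein-labelled complement pass for bound spike? It would have to share the protein's detection channel and survive much better on the aptamer beads than on the scrambled ones. At about pH 13, duplexes separate quickly, so ten washes should leave very little on either. Similar PCR yields also make DNA loading an unlikely explanation, while your controls account for spike sticking to beads or to DNA generally.

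You could conclude that both aptamers capture spike in a sequence-dependent way, and that the first is clearly the better capture reagent at this protein concentration and in this buffer. It gives roughly seven times the second's signal, a measure of capture rather than an affinity ratio, and is the one to take forward.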